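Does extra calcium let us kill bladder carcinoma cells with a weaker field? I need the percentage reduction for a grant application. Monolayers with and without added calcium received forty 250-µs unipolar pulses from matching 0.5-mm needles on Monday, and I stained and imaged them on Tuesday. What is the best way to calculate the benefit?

Tuesday's images could confuse killing with recovery, because detachment and regrowth can shrink lesions, raising apparent thresholds unequally. Your pulses also exceed roughly 100 µs, where bubbles on a narrow cathode can skew the field either way. Repeat with a 1.2-mm cathode and propidium at 2–4 hours. Calculate each threshold as voltage times simulated field per volt at the border beside the thin anode, then report 100 × (1 − calcium threshold/control threshold). Not every lab sees these effects, so look for gas and run a staining time course in both conditions.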